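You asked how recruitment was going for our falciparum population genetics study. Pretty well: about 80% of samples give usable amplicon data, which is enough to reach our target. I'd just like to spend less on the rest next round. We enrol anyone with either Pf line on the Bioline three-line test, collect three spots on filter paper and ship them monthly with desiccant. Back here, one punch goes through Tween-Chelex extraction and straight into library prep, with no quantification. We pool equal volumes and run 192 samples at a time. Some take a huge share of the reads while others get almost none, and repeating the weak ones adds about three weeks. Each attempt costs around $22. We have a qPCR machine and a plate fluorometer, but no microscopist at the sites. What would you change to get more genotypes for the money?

I'd add a falciparum qPCR before library prep and stop pooling equal volumes, since parasite density probably explains most of the unevenness. Run 18S or varATS on 1 to 2 µL of extract, against blood spot standards spanning 1 to 10,000 parasites/µL. The fluorometer won't help here because the DNA is mostly human.

Set your cutoff by testing about 90 leftover extracts, including plenty of failures. Expect somewhere around 10 to 100 parasites/µL, depending on the panel. Re-extract borderline samples from two or three punches, and dilute strong samples that failed 1:5 to check for inhibition.

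Group samples by density for amplification, then measure cleaned libraries on the fluorometer and pool equal masses. Check weak ones for primer dimer, which inflates readings. Good libraries that were simply crowded out only need repooling.

Failures cost about $850 per run, so screening pays on first attempts only below roughly $4 per sample, though fewer repeats add savings. If it costs more, normalise everything and screen just the samples with one Pf line.

Have sites record each line separately. HRP2 alone often means low density or cleared infection. Pf-pLDH alone could mean a deletion, but malariae and ovale can also trigger that line on this kit, so log those as "malaria, species unresolved" and prepare libraries only once falciparum is confirmed. The cross-reaction may not occur everywhere, so check by running species PCR on your falciparum-negative extracts. Keep some low-density infections so that your population sample isn't skewed.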